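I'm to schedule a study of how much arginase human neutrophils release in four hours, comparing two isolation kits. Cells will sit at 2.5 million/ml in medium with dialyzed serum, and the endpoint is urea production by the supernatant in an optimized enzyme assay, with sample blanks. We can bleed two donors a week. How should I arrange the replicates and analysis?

An early harvest with an enzyme readout gives me pause, because capacity can be a poor guide to the net effect of a mixture whose parts act at different rates. Neutrophil supernatant this young can boost activated T cells despite high arginase. Its stimulant appears within minutes, while suppression requires some 48 to 72 hours of conditioning.

But that only misleads someone who is inferring a T cell response. My endpoint is the enzyme activity itself. The stimulant may well be in every tube, and there are no T cells for it to act on.

I'll keep the four-hour harvest, split each donation between the kits, and alternate their order. I'll average triplicate assay wells within the linear range, and analyze paired differences with the donor as the replicate.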